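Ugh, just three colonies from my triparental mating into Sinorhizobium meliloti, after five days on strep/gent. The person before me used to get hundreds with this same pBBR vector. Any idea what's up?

My best bet is the helper strain, since the vector has a good record and transfer depends entirely on the helper. Streak both it and the donor from the freezer on selection, using 50 µg/mL kanamycin for pRK2013 or 20 µg/mL chloramphenicol for pRK600, and grow both to mid-log.

Next likeliest are the mating conditions. Carried-over antibiotics kill the other partners, so wash all three cultures gently. Mix equal amounts, spot them densely on plain TY, and leave overnight at 30 °C. Then plate both dilutions and the concentrated remainder.

The other candidate is selection. Compare your plates with your predecessor's recipe, typically 200 to 500 µg/mL streptomycin and 20 to 60 µg/mL gentamicin, and check that your recipient grows on streptomycin alone. If you use LB, add 2.5 mM each of calcium chloride and magnesium sulfate.

To separate these in one round, mate with old and fresh helper side by side, and streak an old transconjugant on your selection plates. If that streak fails, blame the plates. If both matings stay poor on good plates, move the vector into S17-1 and mate biparentally.

Meanwhile, restreak your three colonies and check them by PCR, since they could be spontaneous resistant mutants. Unless you're making a library, one correct clone is all you need.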